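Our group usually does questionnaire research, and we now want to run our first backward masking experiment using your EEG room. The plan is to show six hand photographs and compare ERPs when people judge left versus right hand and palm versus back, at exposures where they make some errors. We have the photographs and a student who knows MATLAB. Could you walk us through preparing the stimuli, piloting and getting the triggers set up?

Start with a behavioural pilot, and add EEG once the masking works. Make the photographs greyscale, matched in size, luminance and contrast, and about 6 degrees across. Ideally, use three palms and three backs plus their mirror images, so incidental details can't reveal handedness. Build masks from scrambled hand fragments.

Have your student use Psychtoolbox, timing everything in whole frames. Try 500 to 800 ms of jittered fixation, a 33 ms hand, a variable blank and a 200 ms mask. Pilot six people with mask onsets from 33 to 200 ms after hand onset, aiming for 75 to 80% correct. Left/right will probably be harder. Use identical timing for both tasks in the EEG comparison, because different mask onsets change the ERP themselves. If no interval suits both, run two intervals in both tasks.

Include a present/absent block in the pilot, with half the trials mask-only. If the mask hides backs better than palms, say, people can answer "back" whenever they see nothing, inflating only that task's accuracy. Compare photographs at intervals where detection is imperfect, and adjust contrast or replace any until they're similarly detectable, keeping those settings for both tasks.

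Send a trigger immediately after the screen flip showing the hand, coding task and image, and another for the response. Confirm the room's trigger interface and refresh rate, then measure trigger delay and exposure with a photodiode.

Plan about 200 trials per task in counterbalanced blocks, plus mask-only trials, sampling at 500 Hz or more. Delay responses until a prompt at one second, or use foot responses, since the responding hand interacts with handedness judgements. Analyse one complete pilot recording before booking participants.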